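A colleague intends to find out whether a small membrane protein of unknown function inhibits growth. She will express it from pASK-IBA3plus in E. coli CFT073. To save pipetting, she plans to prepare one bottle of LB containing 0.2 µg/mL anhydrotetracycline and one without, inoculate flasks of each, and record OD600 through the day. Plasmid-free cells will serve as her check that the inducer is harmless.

This design could blame the protein for a slowdown it did not cause. In CFT073 in LB, that dose present from the outset slows cells carrying empty pASK-IBA3plus. Plasmid-free cells are not significantly affected, so her check would miss it. She should add an empty-vector strain, grow three independent cultures per strain without inducer, and dose half of each at OD600 0.5. At that density the vector slowdown is undetectable, while growth arrest still shows. She should confirm that the two empty-vector curves coincide, then judge her protein against the empty vector induced at the same density.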